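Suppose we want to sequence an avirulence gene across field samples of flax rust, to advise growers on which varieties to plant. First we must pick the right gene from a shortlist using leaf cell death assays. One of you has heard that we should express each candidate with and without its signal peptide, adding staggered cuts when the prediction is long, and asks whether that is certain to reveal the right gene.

No, it is not certain. It protects you against two real failures, each known from one flax rust effector, and how well it covers other candidates is unsettled.

Here is what those failures look like. Remove the predicted signal peptide, and an effector that causes strong necrosis at full length can do little or nothing in flax and tobacco. Leave the peptide on a different effector, and flax gives no response, although it responds to the trimmed protein. Whichever single design you favour, you risk throwing out the gene your whole survey needs.

So you build both forms for every candidate, in the same 35S vector. When a prediction runs well past the usual 15–30 residues, you add intermediate cuts. For a prediction of 36, remove 20, 26 and 32 residues, and include a second predictor's boundary. Each cut version gets an in-frame start codon and keeps its stop.

Then compare flax with and without the resistance gene after 8–10 days, and base your field survey on the candidate that gives resistance-dependent necrosis in any of its forms.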